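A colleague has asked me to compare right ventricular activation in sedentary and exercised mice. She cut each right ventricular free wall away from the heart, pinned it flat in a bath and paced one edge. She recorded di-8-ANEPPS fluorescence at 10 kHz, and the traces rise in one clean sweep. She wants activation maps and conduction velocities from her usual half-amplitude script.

Half-amplitude timing would worry me in an intact mouse heart, where light that probably comes from the septum can add a slow second phase and make the right ventricle look about 2 ms late. These walls were cut free, so no septum lies beneath them, and their well-resolved upstrokes have a single phase. Her script is appropriate. I will take the time at which each trace passes midway between baseline and peak, build the maps, calculate velocities from distance and time along the direction of spread, and compare the groups.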